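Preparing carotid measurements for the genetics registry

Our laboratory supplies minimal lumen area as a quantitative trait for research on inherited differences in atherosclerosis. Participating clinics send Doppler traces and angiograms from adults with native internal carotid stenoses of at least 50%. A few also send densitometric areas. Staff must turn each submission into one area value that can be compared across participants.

Each submitted velocity comes from blood accelerating through a narrowing, and reflects its length as well as its opening. Longer lesions read faster at equal area, opposite to the resistance prediction, so an uncorrected trait would confuse extensive disease with tight disease.

1. Exclude near-occlusions, heavily calcified lesions and bilateral stenoses of 50% or more, because the conversion is unestablished there.
2. Record complete lesion length, L, in millimetres from the longest diastolic projection. This is the key step, since velocity follows L/A.
3. Tag lengths below about 7 mm, because the effect is not evident in that range.
4. Enter the maximum peak-systolic and end-diastolic velocities (m/s) into A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Submit the first as an approximate area in mm², using the second to catch measurement errors.
5. Withhold values when velocities approach or fall below those constants, or area exceeds the normal distal lumen, because such results are unreliable.
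6. Verify against the densitometric areas that errors are smaller than with velocity alone and unrelated to length, because evidence from other centres is mixed.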